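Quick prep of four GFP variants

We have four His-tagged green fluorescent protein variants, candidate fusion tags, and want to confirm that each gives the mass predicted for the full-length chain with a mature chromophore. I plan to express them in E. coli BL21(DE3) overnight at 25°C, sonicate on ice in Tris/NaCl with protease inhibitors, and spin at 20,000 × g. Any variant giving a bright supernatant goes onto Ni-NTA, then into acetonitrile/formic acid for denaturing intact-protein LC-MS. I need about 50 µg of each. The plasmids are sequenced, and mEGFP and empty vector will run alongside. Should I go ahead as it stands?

The main thing to ask is whether the feature you want to measure survives the measurement. Acetonitrile and formic acid will unfold GFP and extinguish its fluorescence, but the chromophore is made from the protein's own backbone and stays covalently in place. For an ordinary GFP chromophore, cyclisation and oxidation remove about 20 Da, which a calibrated intact-protein instrument can readily distinguish on a chain of roughly 28 kDa. Losing the colour costs you nothing.

Next is whether a bright supernatant is a sensible gate. Brightness does not prove that every molecule is mature or full length, and nickel will capture dark or clipped chains that retain the tag. But those are exactly the species the mass spectrum will separate, so you aren't relying on fluorescence for the answer. Overnight expression at 25°C favours folding, and handling in air gives oxidation further time to finish. A dim variant would be left untested, which is a reasonable outcome when you are choosing a fusion tag.

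Could other mass shifts mislead you? Loss of the initiator methionine removes 131 Da, and some N-terminal His tags pick up 178 Da through gluconoylation in BL21(DE3). Neither resembles the maturation shift, and your sequenced plasmids give you exact masses to work from. The mEGFP control will help identify anything introduced by the host or preparation, while the empty vector shows what background binds the resin. Salt and imidazole should wash through at the start of a normal reversed-phase run.

As for quantity, 50 µg is a small demand for a soluble GFP in this strain. A modest culture giving a visibly bright extract should supply comfortably more, and one nickel step is usually clean enough to identify the dominant protein by mass.

So yes, go ahead as written. I'm quite confident this will give you an interpretable answer for each bright variant, and I see no reason to add another step.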